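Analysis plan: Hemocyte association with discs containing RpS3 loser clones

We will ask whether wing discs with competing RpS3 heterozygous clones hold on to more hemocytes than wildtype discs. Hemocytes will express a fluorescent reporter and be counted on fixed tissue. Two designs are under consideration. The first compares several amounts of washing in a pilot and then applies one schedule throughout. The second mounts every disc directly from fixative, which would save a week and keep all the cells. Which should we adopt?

We will adopt the first design. Direct mounting suits a tally of all attached cells, but it gives widely varying counts and leaves retention unmeasured. After three or four gentle washes, wildtype discs have lost most of their hemocytes and competing discs keep more, probably through tighter attachment. Additional washing reduces numbers on competing discs as well. Because laboratories report different outcomes, the pilot will test whether this holds for us.

Preparation. Both genotypes will be fixed at the same time in 4% paraformaldehyde with 0.05 M EGTA in PBS, for 30 minutes at room temperature. We will rely on the reporter alone, since immunostaining would introduce extra washes.

Pilot. Discs of each genotype will be randomly assigned to no washes, four gentle washes, ten gentle washes or four vigorous washes. Every wash will last 10 minutes in PBS with 0.1% Tween-20. We will verify that clones are present and count hemocytes on coded images.

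Calculation. For each arm, R will be the mean count on competing discs divided by the mean on controls. We will give its confidence interval and plot the raw counts, since a small control mean makes a ratio unstable.

Interpretation. An increase in R with gentle washing will support unequal retention, subject to confirmation in a fresh collection. Similar values across arms will mean that washing does not create the contrast. A difference that disappears only in the vigorous arm will be attributed to force. If no arm separates the genotypes, we will report that the effect did not reproduce under our conditions.

Main experiment. Retention in fixed tissue is not a direct measure of recruitment in living larvae, so our claim will concern retention. If the pilot is confirmed, we will use four gentle washes, keep fixation and agitation unchanged across batches, and publish each batch's unwashed counts beside its washed counts.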